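Dividing by a control creates false differences whenever the control responds to something that the target doesn't. I've been reading about this in screens of viral entry. Scores are often divided by the signal from VSV-G, a coat protein assumed to enter any cell. Some cell lines resist it while admitting others, probably through a block on its particular route, so their scores balloon. What I take from this is that a control's reputation doesn't establish how it behaves across my conditions.

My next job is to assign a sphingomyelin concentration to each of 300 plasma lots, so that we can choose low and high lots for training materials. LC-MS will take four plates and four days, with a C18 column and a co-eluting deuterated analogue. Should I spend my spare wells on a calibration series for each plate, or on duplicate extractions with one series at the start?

I would be counting on a trusted reference to track its target for four days, and any failure to track would be written into the values. My analogue stands where VSV-G did, and my days replace the cell lines. If the relative response climbed 20%, ordinary late lots would be labelled high. Neighbouring duplicates would agree and both be wrong.

The resemblance is only in the arithmetic. The virologists can stop dividing by their control, whereas I still need mine for recovery and ion suppression. I need to keep recalibrating the ratio.

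So the wells go to curves. An exact deuterated match doesn't prevent slope drift, which is seen most often in sphingolipids and remains unexplained. I'll run a full series per plate plus a closing one, fit each with 1/concentration weighting, and assign each lot from the nearest acceptable curve. About six pooled controls per plate, plotted in injection order, should then show no trend or jumps.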